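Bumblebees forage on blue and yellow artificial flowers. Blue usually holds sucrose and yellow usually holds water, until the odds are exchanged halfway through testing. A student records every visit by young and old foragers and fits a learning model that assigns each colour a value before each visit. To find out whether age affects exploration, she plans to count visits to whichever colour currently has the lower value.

**1. Could two equally exploratory bees get different scores?**

Yes. Once yellow overtakes blue in value, the lower-valued colour is also the well-practised one. The bee with the stronger habit returns to blue more often, and each return is counted as exploration.

**2. Would counting only visits after the values cross solve this?**

No. Those are exactly the visits on which habit and exploration both lead to blue. Values adjust quickly, whereas habit can linger for dozens of visits. Separate learning rates for better and worse outcomes than expected also leave the problem in place.

**3. What should she compare instead?**

She should identify each bee's original favourite and calculate three lower-value choice rates, each with its denominator: at the plateau before the exchange, afterwards when the favourite is valued lower, and afterwards when the other colour is valued lower. General randomness should raise all three, though the last rests on few visits and can reflect fast relearning. A rise in the second alone suggests habit or slow relearning, without proving either.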